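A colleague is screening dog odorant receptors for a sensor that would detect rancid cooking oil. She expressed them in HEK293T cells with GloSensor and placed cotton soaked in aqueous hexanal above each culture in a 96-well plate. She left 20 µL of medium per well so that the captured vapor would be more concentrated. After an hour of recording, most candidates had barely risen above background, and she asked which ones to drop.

Do not drop any yet, because the shallow medium may be hiding useful receptors. The concentration argument assumes that cells and reporter work just as well under less liquid. In this kind of assay, thinning the layer actually lowers the response, and her setting could forfeit roughly two thirds of it.

She should rescreen with 50 µL of reporter-containing medium throughout the plate and judge each candidate against unstimulated wells filled equally. The size of the gain is uncertain for these receptors, so running one responder at both volumes would be a sensible check.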